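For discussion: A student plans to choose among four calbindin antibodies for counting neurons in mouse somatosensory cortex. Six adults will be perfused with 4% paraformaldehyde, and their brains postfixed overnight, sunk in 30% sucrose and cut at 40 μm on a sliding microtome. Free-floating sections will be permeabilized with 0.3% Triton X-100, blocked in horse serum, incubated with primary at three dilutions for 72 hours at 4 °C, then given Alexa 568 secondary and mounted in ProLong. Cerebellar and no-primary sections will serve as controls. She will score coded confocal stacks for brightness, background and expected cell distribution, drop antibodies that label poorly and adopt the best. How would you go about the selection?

What the student needs is one antibody that gives countable cells in her own preparation, so I'd ask whether anything here could make her choose a bad one.

Fixation could mask an epitope and penalize an antibody that would work after antigen retrieval. However, calbindin is an abundant soluble protein, and overnight paraformaldehyde followed by free-floating staining generally suits it. Dropping an antibody that needs different handling costs her little, provided another works and she doesn't declare the rejected one useless. Poor penetration could cause undercounting, but Triton and 72 hours of incubation should be adequate for 40 μm sections, and her stacks would reveal an unstained middle.

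If any candidate is a mouse monoclonal, the secondary could detect endogenous immunoglobulin. Perfusion removes most of that, and the no-primary sections will show what remains, along with any lipofuscin fluorescence.

Cross-reaction with the related protein calretinin concerns me more, because it could add bright, plausible interneurons, and omitting the primary wouldn't expose it. Her cerebellar sections help here. Calbindin should fill Purkinje cells and their processes, whereas calretinin recognition would label granule cells and unipolar brush cells. In cortex, she should see many weakly stained neurons in layers 2 and 3, with scattered, strongly stained interneurons extending deeper. Because she scores distribution as well as brightness, a bright but indiscriminate antibody is unlikely to win. Knockout tissue would establish specificity more firmly, but seems unnecessary for choosing among antibodies to a marker with such a recognizable pattern.

I would go ahead as planned, comparing each antibody at its best dilution and adopting the one that shows the expected cells most clearly against background. I'm fairly confident that the existing controls cover the risks most likely to mislead this choice.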